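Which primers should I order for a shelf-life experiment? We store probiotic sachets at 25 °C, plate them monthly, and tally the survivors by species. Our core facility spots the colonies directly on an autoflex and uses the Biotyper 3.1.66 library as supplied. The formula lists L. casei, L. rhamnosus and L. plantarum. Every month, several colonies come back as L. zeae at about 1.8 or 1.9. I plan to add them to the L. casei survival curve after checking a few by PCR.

Order L. rhamnosus primers first, and keep those colonies off the L. casei curve. With that library and preparation, a probiotic isolate called L. zeae at 1.700 to 1.999 is most likely L. rhamnosus.

L. casei looks attractive because it is the nearest relative and has just one reference spectrum. Yet L. rhamnosus can miss its own entries despite having thirteen. Your plan could therefore inflate one curve while depressing the other. Work through it this way.

1. Open the ranked matches. L. casei nearly tied with L. zeae well above 2.0 tentatively favors L. casei, but your weak hits don't fit that description.
2. Respot the weak isolates with 70% formic acid, which may give better spectra.
3. Run L. rhamnosus PCR with primers known to exclude L. zeae and L. casei. Include L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives.
4. If the DNA is amplifiable but tests negative, try L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.
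5. Confirm positives independently. Sequencing 16S can support L. rhamnosus, although it separates L. casei from L. zeae poorly.
6. Compare with the formula. Its L. rhamnosus supports the assignment, while its L. casei may well prove to be L. paracasei.

Before saying a species has died out, check your sampling too. For 95% detection of a species making up a fraction p of colonies, you need ln(0.05)/ln(1−p) random picks, or 29 when p is 0.1. Run PCR on both pooled plate growth and the powder. A signal from the powder alone suggests scarce or nonculturable cells.

This pattern rests on limited evidence and may not carry over to full extraction or another library, so let your confirmations decide the final tallies.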